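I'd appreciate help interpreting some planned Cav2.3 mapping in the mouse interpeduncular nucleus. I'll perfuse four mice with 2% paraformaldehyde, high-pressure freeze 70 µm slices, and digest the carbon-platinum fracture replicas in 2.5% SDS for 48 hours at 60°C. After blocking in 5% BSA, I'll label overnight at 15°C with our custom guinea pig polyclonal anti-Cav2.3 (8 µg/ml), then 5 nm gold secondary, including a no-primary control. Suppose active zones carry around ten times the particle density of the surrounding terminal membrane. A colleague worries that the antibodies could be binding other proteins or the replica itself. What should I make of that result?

The colleague's concern contains two possibilities, which predict different patterns. Antibody sticking to the carbon-platinum replica should scatter gold fairly indiscriminately across membrane faces and cross-fractured cytoplasm. The surrounding terminal membrane shares the same replica, digestion and blocking, so it provides an internal ceiling on that background. Even if all its gold were nonspecific, uniform background would explain only about a tenth of the active zone signal. The no-primary control additionally tests whether the secondary favours protein-rich patches.

Cross-reaction of the primary with another protein is harder to exclude, since omitting the primary cannot reveal it. To overturn the result, however, that protein would have to survive prolonged SDS digestion, be concentrated at active zones and supply most of the label. A related channel such as Cav2.1 or Cav2.2 could qualify if the immunogen shared its sequence. But medial habenula terminals in this nucleus are unusually rich in Cav2.3 and depend heavily on it for release, so the intended target is a much likelier source.

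The result is therefore best read as real concentration of Cav2.3 at active zones, roughly tenfold in labelling density, although particle counts are not absolute channel numbers. For an intracellular epitope, gold should lie on the P-face, with the E-face nearly bare, which can be checked in the existing images. If this custom antibody has not been validated on Cav2.3 knockout tissue, one such replica would settle its identity formally, and the expected outcome is loss of the active zone label.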